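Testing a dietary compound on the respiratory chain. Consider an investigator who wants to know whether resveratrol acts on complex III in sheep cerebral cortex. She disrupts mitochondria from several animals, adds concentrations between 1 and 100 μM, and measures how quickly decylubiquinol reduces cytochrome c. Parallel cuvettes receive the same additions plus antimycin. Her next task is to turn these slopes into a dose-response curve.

Activity is conventionally the total initial rate minus the antimycin-insensitive rate. This presumes that blocking the enzyme leaves side reactions unchanged. A redox-active polyphenol that competes for the substrates can violate that premise, even when both cuvettes contain equal doses.

The dose-response figure should therefore carry three curves in common absolute units: total, insensitive and their difference. Express changes relative to each animal's vehicle, with confidence intervals across animals, and identify which component accounts for any loss. Inhibition is supported when the total declines and the background stays put. When the background increases beneath a demonstrably level total, the result suggests nonspecific electron transfer. When the curves approach from both sides, both processes may operate.

Resveratrol may raise the background at tens of micromolar, but the evidence is thin and the mechanism unsettled, so locate the threshold in your own assay. Follow any rise by incubating the compound with each substrate and with both, without mitochondria. Then consult oxygen consumption or another independent readout, because side reactions can obscure real inhibition as well as mimic it.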